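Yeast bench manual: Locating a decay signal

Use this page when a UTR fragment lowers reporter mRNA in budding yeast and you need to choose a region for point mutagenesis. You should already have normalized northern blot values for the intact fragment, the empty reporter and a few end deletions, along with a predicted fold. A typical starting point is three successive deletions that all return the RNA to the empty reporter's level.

1. Mark the failed endpoints on the fold. All three may leave a piece of one unnecessary structure that interferes with the decay signal.

2. Delete that structure entirely, with several cuts 5–10 nt apart beyond its inner edge, because repression may return once the leftover piece is gone.

3. Choose the shortest fragment that reproducibly lowers the RNA, regardless of longer failures. Otherwise you risk mutating dispensable sequence.

4. Accept the earlier boundary only if deeper cuts, through the next whole domain, remain inactive. The frequency of recovery is unknown, so check each element.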